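A quick look at a flow chamber can suggest that a mutant bacterium still builds a fair biofilm. Much of the stained material may just have settled there, undisturbed by the slow feed, and a faster flush would clear it. Whenever a readout treats bystanders and members alike, membership is exaggerated until the bystanders are removed.

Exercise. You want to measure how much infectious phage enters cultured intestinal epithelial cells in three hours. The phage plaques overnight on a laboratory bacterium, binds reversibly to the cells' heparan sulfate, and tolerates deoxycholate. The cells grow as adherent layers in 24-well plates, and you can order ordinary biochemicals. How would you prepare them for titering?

Solution. Entry will be judged from a whole-cell extract, which also contains anything riding on the exterior. Surface phage stands in for the settled bacteria and the plaque assay for the stain, so binding could be misreported as uptake. The match is imperfect, since these particles hold a receptor and a brisker rinse may not shift them.

For a phage that binds polysialic acid, acid washing can injure cells without clearing them, and proteases leave some phage infectious. Excess soluble polysialic acid displaces it. That is grounds to suspect the harsh treatments here and try soluble heparan sulfate, although this pair needs its own validation.

Borrow the polysialic acid conditions as a starting point: three five-minute incubations at 37 °C with fresh competitor at 1 mg/mL, then five PBS washes. Cells loaded at 4 °C, where phage binds without entering, should strip to background. In every assay, titer lysed cells alongside identically treated unlysed cells. Increase the competitor or the rounds until the unlysed titer is a minor fraction, then subtract it.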